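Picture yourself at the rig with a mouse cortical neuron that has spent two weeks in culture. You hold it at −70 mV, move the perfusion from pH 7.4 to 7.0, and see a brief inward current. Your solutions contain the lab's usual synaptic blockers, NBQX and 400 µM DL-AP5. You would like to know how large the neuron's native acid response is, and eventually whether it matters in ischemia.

Replace that DL-AP5 with 50 µM pure D-AP5 in every solution, keeping NBQX at 10 µM. You may have learned that the racemate is just the active drug at half strength. But its L-isomer directly boosts ASIC1a, the acid-sensing channel you are measuring. So do glutamate, aspartate, NMDA and AMPA. Your blocker can make the native response look bigger than it is.

Next, set the pH after adding drugs, to within 0.02 units, because an error of one tenth can imitate the entire effect. Leave over a minute between steps, and show that 100 ng/mL psalmotoxin-1, an ASIC1a inhibitor, eliminates the current. The literature here is thin, so try both isomers yourselves. Do it at pH 7.0, since a saturated peak at 6.0 will reveal nothing.

When you get to oxygen-glucose deprivation, remember that even well-chosen blockers can drive up extracellular glutamate and kill more neurons through ASIC1a. Measure that glutamate, and test vehicle against D-AP5 both with and without ASIC inhibition before interpreting any failure to protect.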